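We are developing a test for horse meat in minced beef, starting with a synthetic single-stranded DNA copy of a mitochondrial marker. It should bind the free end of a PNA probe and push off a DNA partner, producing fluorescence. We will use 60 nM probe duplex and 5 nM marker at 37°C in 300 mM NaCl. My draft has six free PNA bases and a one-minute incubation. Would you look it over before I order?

Lengthen the PNA overhang to ten bases. All-DNA displacement levels off near six, but displacement from PNA is much slower and keeps gaining through ten, where it only approaches k = 10⁵ M⁻¹s⁻¹. A one-minute incubation would miss most of your signal.

Estimate the time to 90% signal as 2.3/(kR), where R is the probe concentration. At 60 nM, that is about six minutes optimistically, or 21 minutes allowing for 3 × 10⁴ M⁻¹s⁻¹. Sequences differ, so record every 20 seconds for an hour before fixing your incubation.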